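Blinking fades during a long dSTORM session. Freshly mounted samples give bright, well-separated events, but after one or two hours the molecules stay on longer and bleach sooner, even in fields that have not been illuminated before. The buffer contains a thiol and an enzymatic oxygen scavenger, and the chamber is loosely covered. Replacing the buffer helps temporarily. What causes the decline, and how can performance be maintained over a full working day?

The likeliest cause is acidification. Glucose oxidase makes gluconic acid as it consumes oxygen, and a loose cover keeps that reaction running. Falling pH leaves less thiolate to switch the dye off, so events lengthen, while the scavenger weakens and bleaching increases. Air also oxidizes the thiol directly.

Check the spent buffer with a pH strip. A drop from 8 to around 7 or below supports acidification. If pH is unchanged, add fresh thiol to one aged sample and fresh enzymes to another to see which has run out.

For a full day, I would do the following:

- Fill the chamber completely and seal it without bubbles, using a coverslip and two-component dental silicone. This matters most.
- Use 100 to 200 mM Tris at pH 8, with 10 mM NaCl, 10% glucose, 0.5 mg/mL glucose oxidase and 40 µg/mL catalase.
- Add 50 to 100 mM MEA from a pH-adjusted frozen aliquot, and add the enzymes just before sealing.

Mount each sample only when you need it, and allow for one midday buffer change. If it still fades, switch to pyranose oxidase with catalase, which largely avoids acidification. For Alexa Fluor 647, MEA with 30 to 50 mM sodium sulfite is a good enzyme-free alternative. If the chamber must stay open, exchange the buffer hourly.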